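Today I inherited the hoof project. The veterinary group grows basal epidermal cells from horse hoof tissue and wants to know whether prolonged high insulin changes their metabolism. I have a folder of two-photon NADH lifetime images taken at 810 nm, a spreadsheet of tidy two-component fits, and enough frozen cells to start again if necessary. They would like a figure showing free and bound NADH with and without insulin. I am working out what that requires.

I need new images at 720–750 nm, collected around 450–470 nm. Nothing else will help as much. These cells should be full of keratin even before they differentiate, and its share of the blue signal jumps once excitation reaches about 780 nm. With a lifetime close to 1.5 ns, it would slip into the spreadsheet's bound column however tidy the fits look.

Can I rescue the old files? If keratin provides a fraction k of the slow amplitude, the measured free-to-bound ratio is about (1 − k) times the real one, but I don't know k. A mitochondrial mask would retain overlapping filaments, and I can't rely on an extra exponential to pull them out.

To choose my exact wavelength, I'll measure NADH, keratin and a blend of the two at intervals from 725 to 810 nm. I'll do the same with the hoof cells and equine fibroblasts. If the hoof cells head toward 1.5 ns and the fibroblasts don't, I'll suspect keratin and work below the upturn. I want to see this myself, because the evidence is mostly from solutions and cultured monolayers and may not transfer exactly to hoof cells.

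Next I'll fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with our instrument response. My figure will show distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which is steadier than the separate parameters, though keratin is still in it. Any a₁/a₂ panel will say "apparent."

Insulin might also change how much keratin the cells make, so I'll blot both conditions. If they tolerate transfection, I'll knock down keratin 14 beside a non-targeting control. Faster decay after depletion would warn me that keratin contributes even at my shorter wavelength. I won't subtract that difference, since silencing could itself disturb metabolism, pH or viscosity.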